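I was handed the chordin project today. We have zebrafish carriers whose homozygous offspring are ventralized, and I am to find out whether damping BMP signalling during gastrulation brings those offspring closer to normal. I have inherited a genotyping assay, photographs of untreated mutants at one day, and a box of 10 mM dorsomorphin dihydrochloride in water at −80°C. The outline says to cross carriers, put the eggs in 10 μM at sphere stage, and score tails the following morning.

If I saw no rescue, would I believe it? I would not with this outline, because it leaves the chorions on. This salt at 10 μM reportedly loses much of its dorsalizing effect on intact late blastulae, so unchanged mutants might simply be underexposed. Raising the dose would muddy the tails with possible off-target effects. I need to dechorionate first.

I will start at three hours with 0.5 mg/mL pronase, watch for the first chorions to crumple, and give three E3 washes. The water controls get identical handling. From there the embryos stay submerged on thin 1% agarose. At sphere, each batch of thirty goes into 5 mL of E3 with 5 μL of stock or water, in the dark at 28°C. Only a quarter will be mutants, so I need spares.

Treated wild-type siblings should be moderately dorsalized, which will tell me that the drug worked. The chorion claim comes from just one laboratory, without numbers. If the clutch is large, I will also keep intact embryos in drug and in water to see for myself.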